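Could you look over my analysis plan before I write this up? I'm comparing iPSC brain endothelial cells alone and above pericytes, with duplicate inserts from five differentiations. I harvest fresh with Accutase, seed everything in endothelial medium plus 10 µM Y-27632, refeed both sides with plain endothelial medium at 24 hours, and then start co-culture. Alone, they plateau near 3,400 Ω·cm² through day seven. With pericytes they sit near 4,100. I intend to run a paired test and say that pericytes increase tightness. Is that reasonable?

Yes, go ahead. I would hesitate if the cells had been seeded without ROCK inhibitor, since that can leave controls at around half strength and let pericytes look inductive simply by undoing the damage. But you gave every insert Y-27632 during attachment, and your monocultures have the high, sustained plateau of a healthy control. You have no reason to repeat the work on that account.

Convert each reading by subtracting the cell-free insert's resistance and multiplying by membrane area. Average the duplicates, then take the peak for each condition in each differentiation. Run your paired test on those five pairs, because inserts from the same batch are not independent replicates. Give the mean difference and its confidence interval alongside the absolute peaks. Also plot the whole week, with each batch divided by its own monoculture maximum, so readers can see whether the advantage lasts.

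If the interval excludes zero, say that pericytes further increased paracellular tightness in this line. Any statement about transcytosis would need a separate assay.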